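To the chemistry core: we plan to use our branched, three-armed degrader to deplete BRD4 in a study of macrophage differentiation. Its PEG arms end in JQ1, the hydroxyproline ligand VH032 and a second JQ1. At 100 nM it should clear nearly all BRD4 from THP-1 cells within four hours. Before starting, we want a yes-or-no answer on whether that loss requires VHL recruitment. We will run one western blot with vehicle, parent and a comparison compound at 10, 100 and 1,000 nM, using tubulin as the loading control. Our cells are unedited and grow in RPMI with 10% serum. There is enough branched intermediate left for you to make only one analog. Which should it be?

Your question is whether BRD4 loss requires VHL recruitment, so the comparison compound should lose VHL binding while keeping everything else as close to the parent as possible. That matters with two JQ1 arms, because gripping two bromodomains at once might itself alter BRD4 stability or how readily it extracts from chromatin.

Inverting one JQ1 would leave the other able to bind, so it would mostly test valency. Inverting both would test BRD4 engagement and say little about the ligase. Removing the VH032 arm would prevent recruitment, but would also change size, polarity and probably cell entry, making a negative result harder to read.

Inverting the hydroxyl-bearing carbon of the hydroxyproline is much cleaner. VHL depends on that hydroxyl sitting in the trans arrangement, and the cis epimer should bind very poorly while retaining the same mass, linkers and active JQ1 groups.

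The epimer could enter cells somewhat differently, but one stereocenter in such a large molecule is unlikely to cancel activity across your hundredfold range, and serum binding should be similar. Residual VHL binding or a trace of trans material could cause some loss at 1,000 nM, while the parent might weaken there through a hook effect. Neither would undermine a clear difference at 100 nM. Four hours leaves little time for differentiation or toxicity to confuse matters, tubulin should remain steady, and this comparison needs no edited cells.

We should make the cis-hydroxyproline epimer of the VH032 arm, leaving both JQ1 arms unchanged. Our one precaution would be to confirm the stereochemical purity of that building block before committing the intermediate. If the parent clears BRD4 at 100 nM and the epimer leaves it near vehicle levels, read that as yes, and read comparable loss with both as no. I am very confident this is the right analog, and I expect a yes, although your blot still has to show it.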